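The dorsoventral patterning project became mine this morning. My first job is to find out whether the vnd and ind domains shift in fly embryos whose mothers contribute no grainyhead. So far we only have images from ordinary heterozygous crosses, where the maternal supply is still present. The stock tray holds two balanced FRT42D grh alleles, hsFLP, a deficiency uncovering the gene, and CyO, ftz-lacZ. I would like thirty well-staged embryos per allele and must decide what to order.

Normally I would select germline clones with ovoD, but the common 2R chromosome kills flies carrying a grh allele opposite it, leaving me no mothers. An insertion in grh is the probable, unmapped cause.

So I will order FRT42D ubi-GFP and cross those males to hsFLP; FRT42D grh/CyO virgins. The larvae get two 37°C shocks, a day apart, lasting one to two hours each. Their non-balancer females go into cages as virgins with GFP-free males, and I pick the unlit embryos before fixing. Only mutant clones should produce those, which I can verify with unshocked sisters.

Sorting will be the bottleneck. My workload is thirty divided by the product of the GFP-negative fraction and the correctly staged fraction, so I will pilot both and combine my probes. The second allele and deficiency fathers will help expose second-site effects.

I also cannot equate absent ftz-lacZ stripes with zygotic loss, because the reporter may fail in this maternal background. Unless about half stain, I will validate another marker or describe the phenotypic range without assigning genotypes.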